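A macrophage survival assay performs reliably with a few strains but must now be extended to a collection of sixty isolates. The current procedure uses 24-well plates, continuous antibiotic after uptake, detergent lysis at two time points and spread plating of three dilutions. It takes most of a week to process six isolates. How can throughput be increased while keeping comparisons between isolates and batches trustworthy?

Move the infection to 96-well plates and replace spread plating with spot plating, which is probably the larger saving. Seed about 30,000 to 50,000 macrophages per well, with triplicate wells and a separate plate for each time point, and fill the edge wells with buffer. Grow the isolates in deep-well blocks, normalise by optical density and keep your current MOI and timings.

Lyse in 100 µl of 0.1% Triton X-100, make tenfold dilutions with a multichannel pipette and spot 10 µl onto well-dried square plates. Count while colonies are still small. Fifteen isolates plus controls fit in one run, so three independent repeats take twelve runs, or about six weeks at two a week.

Include the same surviving and readily killed reference strains on every plate, and reshuffle isolates between batches and positions. Plate each inoculum, and analyse the log ratio of late to early CFU with batch as a blocking factor. Check every isolate's antibiotic MIC first, because resistance masquerades as survival, and stain nuclei in parallel wells, because macrophage loss masquerades as killing.

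Before scaling up, run your six known isolates in both formats. If washing strips the small monolayers, use 48-well plates and keep the spot plating. Confirm the most interesting isolates in the original assay. For apparently poor survivors, also check for live escape into the antibiotic, which can mimic killing even with an intact monolayer. Wash, then plate supernatant and lysate after up to two antibiotic-free hours, shortening this if counts rise in cell-free supernatant.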